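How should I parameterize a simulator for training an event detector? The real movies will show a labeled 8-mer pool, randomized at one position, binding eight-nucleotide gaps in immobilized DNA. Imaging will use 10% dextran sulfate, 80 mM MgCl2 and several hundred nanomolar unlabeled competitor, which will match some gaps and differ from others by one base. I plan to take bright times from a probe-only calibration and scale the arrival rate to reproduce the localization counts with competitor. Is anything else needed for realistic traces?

You also need bright times measured with competitor present. Your plan assumes that it only blocks vacant gaps, leaving each event as long as before. In this kind of system, a matched competitor can markedly shorten measured dwells even though no toehold was designed. Your simulator could then reproduce the counts perfectly while training the detector on events that are too long and too rare. The evidence is limited and differs from lab to lab, so calibrate on your own setup.

1. In the real imaging buffer, titrate a matched competitor, including zero and your working concentration. Repeat separately with a single-mismatch competitor, which suppresses binding much less.

2. Fit the dwell distribution at every concentration, using two exponentials if necessary. Plot the mean, τ = (a₁τ₁ + a₂τ₂)/(a₁ + a₂), where the a values are the fractions of events in each component.

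3. Measure event frequency and count localizations separately. Counts reflect frequency multiplied by dwell, so they cannot tell you which parameter to change.

4. Record with shorter exposures to check for missed brief events. End with competitor-free imaging to see whether sites have been lost.

5. If the detector will help distinguish sequences, choose the concentration giving the best contrast between matched and mismatched competitors. For 8-mers, use 100–200 nM probe with a threefold competitor excess. The match gives the fewest localizations.

You need not simulate a mechanism. The competitor might displace bound probe, or it might prevent quick rebinding that makes several visits look like one. That is unresolved, so do not describe either set of dwells as the intrinsic lifetime.

If dwells stay flat as binding declines, keep your rate-scaling scheme for that range. If they fall, give the simulator the distributions and frequencies measured at your working concentration, separately for matched and mismatched gaps.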